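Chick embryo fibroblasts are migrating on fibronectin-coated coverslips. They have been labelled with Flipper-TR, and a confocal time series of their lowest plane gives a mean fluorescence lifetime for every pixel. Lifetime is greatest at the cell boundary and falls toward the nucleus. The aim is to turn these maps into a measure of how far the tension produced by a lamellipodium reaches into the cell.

Begin with where a pixel's photons come from. Deep inside the footprint, they come from adhered membrane with resting lifetime τ₀. Near the boundary, a fraction f(d) comes from unattached membrane bending up through the slice, where d is distance from the outline. That membrane's lifetime is longer by δ, about 0.25 ns on glass. Let g(d) be the contribution of actin activity. Approximately,

τ_untreated(d) = τ₀ + δ·f(d) + g(d).

The fraction f dies away within 1–2 µm, whereas g falls roughly linearly over about 10 µm behind a protrusion. Subtracting the deep interior from the edge therefore gives δ·f(0) + g(0), which is positive even when g is zero. A decay length fitted to the whole curve likewise confuses the narrow rim with the reach of tension.

Stopping actin removes g but leaves the rim. Provided the geometry is unchanged,

Δτ(d) = τ_untreated(d) − τ_arrested(d) ≈ g(d).

The procedure follows from these terms.

1. Estimate δ for these fibroblasts by segmenting upper plasma membrane about 3 µm above the bottom plane.
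2. Since g depends on motion, divide the edge into advancing, quiet and retracting sectors at ±0.2 µm/min.
3. Average lifetime in distance bins to at least 10 µm where possible, because g has not vanished at 5 µm.
4. Obtain τ_arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Its flattening point marks where f ends.
5. Subtract bin by bin. Equal f requires matching shapes, ideally on micropatterns, the only setting in which this subtraction has been demonstrated.
6. Compare slopes and absolute lifetimes past the rim. Lacking a matched baseline, fit only d > 2 µm.

To test the model, confirm that δ survives arrest and that 85 µM CK-666 weakens g. Converting g into tension needs a cell-specific calibration, since lifetime also reflects lipid composition.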